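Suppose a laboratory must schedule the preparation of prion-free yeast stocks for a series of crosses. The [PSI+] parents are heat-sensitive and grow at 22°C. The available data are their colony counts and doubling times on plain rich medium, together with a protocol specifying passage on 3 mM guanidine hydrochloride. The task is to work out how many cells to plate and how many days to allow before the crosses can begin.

With seed multiplication blocked, a cell's initial n prion seeds are shared among its descendants, averaging n/2^g after g generations. Those generations take g × τ hours, where τ is the doubling time on drug. Likewise, N colony-forming cells yield N × E colonies, where E is relative plating efficiency.

Using untreated data assumes that E is 1 and τ is unchanged. That is reasonable for 3 mM at 30°C. At 22°C, however, even wild type can slow or stop, especially when diluted. E may approach zero and the waiting time becomes indefinite, without implying any growth requirement for Hsp104.

Both quantities must therefore be measured at the working temperature and density. Plate dilutions of the parents and wild type on 0, 0.5, 1, 2 and 3 mM, waiting for late colonies. Calculate E as treated colonies divided by untreated colonies, corrected for dilution. At the highest dose dependably giving isolated colonies, plate C/E cells to obtain C colonies. Estimate τ as elapsed time divided by log₂(cells per colony).

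Finally, lower doses may leave seeds multiplying, and no reliable cold dose is known. Confirm curing on drug-free plates against untreated controls before fixing dates.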